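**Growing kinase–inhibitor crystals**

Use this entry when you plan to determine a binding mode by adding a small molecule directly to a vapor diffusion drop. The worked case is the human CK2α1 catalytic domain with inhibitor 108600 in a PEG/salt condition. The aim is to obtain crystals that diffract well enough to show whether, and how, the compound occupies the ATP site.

Most people reach for DMSO first. It dissolves 108600, but the resulting CK2α1 drops precipitate heavily and fail to crystallize, so proceed as follows.

1. Blend 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Include everything, because which component matters is still unclear.
2. Dissolve the inhibitor in the blend at 10 mM. This substitution is what gets you crystals.
3. Mix 1 µl each of protein (10 mg/ml) and reservoir on a cover slide. Use 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5, which suits CK2α1.
4. Add 0.2 µl of stock to supply approximately 0.9 mM ligand.
5. Equilibrate at 20 °C, where the complex forms thin plates.
6. Calculate an omit map, since crystal growth alone doesn't prove binding.

The recipe is established for this pair only. For others, use the protein's own reservoir and retain DMSO if it delivers ligand-bound crystals. If adding a DMSO stock leaves only heavy precipitate in a similar drop, try this blend first and check the map.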